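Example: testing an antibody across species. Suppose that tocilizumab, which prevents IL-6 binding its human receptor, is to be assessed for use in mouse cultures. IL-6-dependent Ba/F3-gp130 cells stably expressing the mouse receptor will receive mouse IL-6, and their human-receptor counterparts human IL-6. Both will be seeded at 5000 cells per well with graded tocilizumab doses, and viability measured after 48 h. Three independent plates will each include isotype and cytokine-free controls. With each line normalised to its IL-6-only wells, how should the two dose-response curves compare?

The human-receptor curve should fall sigmoidally with increasing tocilizumab, while the mouse-receptor curve should stay flat at about 100%. Given enough antibody, the human line should approach its cytokine-free baseline, and the isotype control should affect neither line.

These cells need IL-6 signalling through gp130 to survive and divide, so viability at 48 h reports whether the receptor is still working. Tocilizumab occupies the IL-6-binding region of the human receptor and thereby starves that line of its growth signal. The midpoint of the curve will depend on the IL-6 concentration, because antibody and cytokine compete. The corresponding region of the mouse receptor differs enough that tocilizumab does not recognise it effectively, so mouse IL-6 keeps driving growth.

Normalising each line to its own IL-6-only wells removes differences in absolute growth, and the cytokine-free wells show what complete blockade would look like. With the human line confirming that the antibody is active, the flat mouse curve means that tocilizumab is unsuitable for blocking the receptor in mouse cultures.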